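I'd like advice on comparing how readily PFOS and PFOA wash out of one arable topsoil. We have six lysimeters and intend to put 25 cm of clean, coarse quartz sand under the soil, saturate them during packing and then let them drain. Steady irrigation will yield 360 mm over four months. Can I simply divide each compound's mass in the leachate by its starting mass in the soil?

Leachate records passage through both soil and sand, and thick, drained sand delays PFOS much more than PFOA. The main PFOS breakthrough takes months even to start. Your calculation would credit the sand's effect to the soil and exaggerate the contrast between the compounds.

Begin with some arithmetic. Models of thick, coarse beds at around 20% saturation put the mean PFOS delay near 60 mm of drainage per centimetre, with the rise starting well before that. This rough, possibly generous estimate gives 1,500 mm against your 360 mm.

Next, prepare one solution containing both compounds at expected leachate levels. Drip it through a small outlet with your bed and another without, at the lysimeters' unsaturated flow per unit area. For each compound, see how much extra drainage the sand adds before breakthrough.

If the PFOS lag uses up a good part of 360 mm, your first move is to try less sand, or no sand, beneath small portions of the field soil.

Should you retain the bed, model its retention and keep irrigating until you have seen the main PFOS breakthrough. Expect a minor early pulse after the saturated packing is abruptly drained. Its fading does not mean that leaching has finished.

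Finally, analyse soil and sand for both compounds, check each mass balance, and calculate:

Fraction released = (mass in leachate + mass in sand) / initial mass in soil.

Can you count on all this working? You can rely on the extraction to account for what the bed stores, regardless of how it is held. Cutting down the sand is only something to try, because it could pass PFOS-bearing fines or change the soil's wetness, and your small units must be checked for both. Reserve analyses for the sand now, and compare the compounds using the formula above.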